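Ammonium chloride, added three hours into an infection, can sharply cut the virus a culture yields. The same dose present from the outset can leave final yield untouched. Perhaps cells adjust to having their acidic compartments neutralized, though abrupt addition might instead be damaging in itself.

My other reading was on young female flies kept in cold, short days. Their ovaries can be nearly free of yolk at three weeks, then resume making it while still cold. In neither case does the effect at its strongest describe a long exposure.

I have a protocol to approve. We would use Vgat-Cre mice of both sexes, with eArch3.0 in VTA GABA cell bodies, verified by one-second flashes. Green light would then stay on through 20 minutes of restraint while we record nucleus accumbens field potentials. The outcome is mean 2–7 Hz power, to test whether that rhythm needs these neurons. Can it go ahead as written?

It verifies one second and trusts twenty minutes, ample time for an effect to ebb. The flash resembles the freshly added drug, and the session resembles the long winter, with firing free to creep back like yolk. The mechanisms needn't be related. Still, mean power could be almost normal, and we'd conclude that the rhythm arises independently.

What I couldn't deduce is that the opsin matters: eArch3.0 suppression in these cells can decline within a minute, while eNpHR3.0 can persist for 30. I'll specify eNpHR3.0 at about 10 mW. With the cause unknown and reports conflicting, I'll also add a full-length optrode pilot. We'll calculate 100 × light-on / light-off firing, both under restraint, in seconds-long bins for one minute and minute-long bins thereafter. I'll sign off if the values stay low throughout.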